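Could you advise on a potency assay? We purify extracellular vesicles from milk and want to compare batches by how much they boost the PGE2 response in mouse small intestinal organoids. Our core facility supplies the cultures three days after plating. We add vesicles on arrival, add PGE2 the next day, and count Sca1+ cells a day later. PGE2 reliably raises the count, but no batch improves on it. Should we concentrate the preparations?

Ask for younger cultures first. Yours arrive as their roughly 72-hour burst of YAP activity is ending. Anything that works by prolonging that burst could look inactive, even though PGE2 continues to work.

Add vesicles or vehicle on Day 1 after plating, refresh with or without PGE2 on Day 2, and count on Day 3. Run your current schedule alongside, with equal exposures and age-matched controls for each. Compare (combination − PGE2) − (vesicles − vehicle) between schedules. This timing effect is known from one small molecule, so that comparison must establish whether vesicles share it.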